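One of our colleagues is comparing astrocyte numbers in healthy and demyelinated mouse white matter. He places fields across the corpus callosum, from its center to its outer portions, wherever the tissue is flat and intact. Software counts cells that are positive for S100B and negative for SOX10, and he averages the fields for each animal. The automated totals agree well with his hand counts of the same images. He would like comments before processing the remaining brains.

That agreement validates only his scoring, because neither he nor the software can see an unstained astrocyte. S100B labels nearly all GFAP-positive cells at the demyelinating midline but can omit around a third laterally. His averages therefore depend on where the fields happened to fall.

He should fix the sampling positions, analyze midline and lateral fields separately, and select a marker for each by how many astrocytes it captures. This takes a GFAP, S100B, SOX10 and DAPI co-stain from every group. Among SOX10-negative cells, a marker's coverage is the number it labels divided by the number labeled by either astrocyte marker. Coverage should be high and alike across groups, although true coverage may be lower because some astrocytes lack both.

S100B will probably serve centrally, while GFAP is preferable in demyelinated lateral fields, even if passing fibers force him to count manually. He should not scale up his existing counts, since the shortfall varies and the evidence for its size is limited. Results should name the marker, with changes in total number claimed only after independent confirmation.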